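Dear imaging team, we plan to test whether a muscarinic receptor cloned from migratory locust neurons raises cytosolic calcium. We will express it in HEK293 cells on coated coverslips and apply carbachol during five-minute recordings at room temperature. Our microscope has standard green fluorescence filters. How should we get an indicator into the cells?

Dear colleague, whenever a probe must occupy one compartment, I ask whether the cells will leave it elsewhere and mislead us. In darkened leaf cells, for instance, a chloroplast membrane protein can be stranded in the organelle's fluid. Your mention of locusts caught my eye, because their cultured neurons trap and expel several acetoxymethyl (AM) ester dyes, shrinking the apparent responses.

That behaviour belongs to the neurons, however, and you are borrowing only their receptor. HEK293 cells routinely hold ordinary indicators through short recordings like yours. Load about 2 µM Fluo-4 AM for 30 minutes at room temperature, wash, allow 20 minutes for ester cleavage, and record alongside your usual empty-vector controls.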